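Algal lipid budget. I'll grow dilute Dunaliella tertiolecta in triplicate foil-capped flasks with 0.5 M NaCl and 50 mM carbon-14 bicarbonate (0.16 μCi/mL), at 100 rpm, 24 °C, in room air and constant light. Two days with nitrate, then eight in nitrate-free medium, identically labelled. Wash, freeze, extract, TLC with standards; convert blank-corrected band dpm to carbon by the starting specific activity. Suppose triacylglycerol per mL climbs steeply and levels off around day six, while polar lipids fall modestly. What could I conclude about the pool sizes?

I have 0.16 µCi in 50 µmol of carbon per mL, or about 7 dpm per nmol, so even a few micrograms of lipid will count well. A dilute culture might fix roughly 5–10 µmol of carbon per mL, leaving most of the supply unused. Some labelled CO₂ will escape and the pH will climb, but escape alone barely changes specific activity.

What would change it is unlabelled CO₂ coming in. A 50 mL culture holds 2,500 µmol of inorganic carbon, whereas air holds about 17 µmol per litre. If a foil cap exchanges roughly one to two litres a day, eight days admit around 140–270 µmol, or 5–11% of the starting pool. Lipid made in the first six days sees only about half that dilution on average, and the medium change resets it beforehand. A very loose cap could do worse, but to fake a plateau, the incoming carbon would have to be almost unlabelled or existing lipid would have to turn over rapidly while the dilution kept pace. Neither is likely with this reservoir.

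I also carry unlabelled carbon in from the inoculum. Two days of growth gives roughly two or three doublings, leaving about 12–25% of cell carbon unlabelled when starvation starts. That makes my early polar lipid values somewhat low. However, continued labelling would push those counts up, so it cannot explain their fall, and it is far too small to create a steep triacylglycerol rise.

I can therefore conclude that the triacylglycerol pool per mL really expands and levels off around day six, while the polar pool shrinks modestly. The converted values are reasonable, somewhat low estimates of carbon in each pool, and counting label against inorganic carbon in the final medium would refine them. If the triacylglycerol gain exceeds the polar loss, net membrane conversion cannot supply it all, and the rest comes from new fixation or other reserves such as starch. Pool sizes alone won't distinguish those routes.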